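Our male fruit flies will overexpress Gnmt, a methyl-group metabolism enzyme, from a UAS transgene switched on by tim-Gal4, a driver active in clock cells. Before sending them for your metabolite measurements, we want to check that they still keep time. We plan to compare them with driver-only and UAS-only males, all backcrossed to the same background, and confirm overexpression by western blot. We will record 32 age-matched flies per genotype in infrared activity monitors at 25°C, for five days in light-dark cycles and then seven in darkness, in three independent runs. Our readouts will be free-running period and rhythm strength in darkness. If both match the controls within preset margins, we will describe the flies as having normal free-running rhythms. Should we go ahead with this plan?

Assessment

Beam crossings give us a record of when each fly moves. In constant darkness, their repetition reflects the brain's pacemaker neurons, and tim-Gal4 is active in those cells. Since the proposed description concerns free-running rhythms, the measurement sits very close to the claim.

Light could disguise a broken clock by driving activity directly, but our readouts come from darkness, after five days of entrainment, so that concern falls away. Genetic background or either insertion could shift period independently of Gnmt. Backcrossing and the two parental controls cover those possibilities, while matching ages and recording only males avoid further sources of variation.

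We might also miss a small change and mistake that for normality. Over seven cycles, however, a half-hour difference in period accumulates into three and a half hours of drift, which is readily visible. If individual periods scatter by roughly half an hour, 32 flies give a standard error of about five minutes per genotype in each run. Three runs show whether the result repeats, and requiring agreement within preset margins means that noisy data would fail to establish a match. Measuring rhythm strength also catches flies that keep the right period but only weakly.

The assumption with least direct support is that Gnmt rises in the pacemaker neurons themselves, because a western blot pools many cell types. Yet this driver is strongly active in those neurons, Gal4 works well at 25°C, and the blot will show that the transgene produces protein. More importantly, we are asking whether these particular flies keep time, and that answer holds whichever cells contribute most of the band. Likewise, locomotion cannot vouch for every peripheral clock, but our wording makes no claim about those.

We can go ahead as planned, with good confidence in the design. If period and rhythm strength both fall within the preset margins, it will be fair to describe the flies as having normal free-running rhythms and send them for metabolite measurements.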